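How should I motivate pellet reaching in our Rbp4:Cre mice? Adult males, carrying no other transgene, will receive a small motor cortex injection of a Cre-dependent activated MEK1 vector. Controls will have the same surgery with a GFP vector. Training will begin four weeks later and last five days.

Surgical damage is the obvious concern, but your controls undergo the same operation.

The subtler issue is relying on one driver to specify a cell type, since a driver can be active in other organs and change them too. Rbp4:Cre recombines in liver. When the MEK1 allele is inherited, the liver enlarges, mild rationing can be lethal, and inactivity may be systemic. Those mice need a fast of just 2–4 hours before a 5-minute session.

That problem requires both Cre and its target construct in liver cells. Your construct is delivered locally to cortex, leaving liver Cre nothing to activate.

Use your usual approved restriction, with measured daily feeding that maintains at least 90% of starting weight. Keep the routine weighing and normal session length, and treat both groups identically.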